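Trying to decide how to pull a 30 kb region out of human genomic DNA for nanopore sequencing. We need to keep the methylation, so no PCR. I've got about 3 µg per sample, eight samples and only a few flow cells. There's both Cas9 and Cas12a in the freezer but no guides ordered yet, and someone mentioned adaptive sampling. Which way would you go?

I would use Cas9 to cut out the region and ligate adapters to the fresh ends, the approach known as nCATS. It preserves methylation, suits 3 µg, and often gives a hundredfold coverage or more from one sample on a MinION flow cell. Cas12a can work, but its staggered ends and less established protocols gain you nothing here.

Order two or three guides per flank, about 1 to 2 kb outside the region, avoiding repeats and common variants. Orient them with the PAM on the side facing the region, because Cas9 stays bound to the other end and blocks ligation. Dephosphorylate the DNA, heat inactivate the phosphatase, cut with pooled RNPs for about 20 minutes at 37 °C, dA-tail with Taq at 72 °C for five minutes, then ligate adapters. Clean up with 0.3 volumes of beads and long fragment buffer. Check that your protocol matches current adapter chemistry.

DNA length matters most, so look for a bulk size above 50 kb and use wide-bore tips. If it is shorter, tile the region as overlapping 10 to 15 kb pieces, cutting alternate pieces in separate tubes before pooling.

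Pilot the guides on spare DNA, since each sample gives you only one full attempt. Then run two or three samples successively per flow cell, with a nuclease wash between them, stopping at about 50-fold coverage. Expect slight carryover. Native barcoding lets you pool instead and identifies each read, but costs yield and needs its own pilot.

Adaptive sampling typically enriches only five to tenfold, which leaves eight samples thinly covered on a few MinION cells. It becomes my first choice if yours are PromethION cells, as it needs no guides and only about 1 µg. In that case, shear to around 10 kb, barcode about four samples per cell, and add 10 to 20 kb to each side of the target.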